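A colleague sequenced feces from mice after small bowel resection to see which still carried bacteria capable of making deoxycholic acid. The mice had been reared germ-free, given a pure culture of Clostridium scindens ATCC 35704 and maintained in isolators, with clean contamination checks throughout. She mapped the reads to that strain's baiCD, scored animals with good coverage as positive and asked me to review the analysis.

Reads map to baiCD when a sample contains that gene or a sufficiently similar relative. In disturbed mixed communities, nonproducers probably supply such relatives, along with those of baiA, baiB, baiF and baiH, so calls there should rest on baiE and diverse references. These mice, however, harbor one known producer. No other bacterium is present to contribute misleading homologs, and the reference matches the strain exactly. Her baiCD coverage therefore shows that the carrier is present, and she can report the positives as scored.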